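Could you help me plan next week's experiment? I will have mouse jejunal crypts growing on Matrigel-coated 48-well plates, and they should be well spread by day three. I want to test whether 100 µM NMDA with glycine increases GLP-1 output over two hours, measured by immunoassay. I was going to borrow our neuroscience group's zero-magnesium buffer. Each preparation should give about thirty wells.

Spend nine of those wells on a rehearsal, because that buffer can rapidly strip established crypts from the plate. A loss of integrin binding is the probable explanation, although chilling or pH drift could be to blame.

Keep three wells in warm medium. Take three through every wash and incubation without Mg²⁺, and three with 1.2 mM MgCl₂, at the same temperature and pH. Photograph identical fields beforehand and afterwards, and count attached crypts.

If both sets stay put, verify viability and secretion, then use the borrowed buffer. If both fare worse than the medium wells, correct the temperature, pH, coat or washing and rehearse again.

If only the zero-magnesium set lifts, start by restoring 1.2 mM to washes and stimulations. There is no established safe minimum, so try 1.2, 0.6, 0.3 and 0.1 mM and take the lowest that preserves attachment, viability and basal output. Residual Mg²⁺ can still block channels, so a flat response won't rule out receptors. If you must have zero and the crypts won't stay, move the assay to GLUTag cells, which tolerate it.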